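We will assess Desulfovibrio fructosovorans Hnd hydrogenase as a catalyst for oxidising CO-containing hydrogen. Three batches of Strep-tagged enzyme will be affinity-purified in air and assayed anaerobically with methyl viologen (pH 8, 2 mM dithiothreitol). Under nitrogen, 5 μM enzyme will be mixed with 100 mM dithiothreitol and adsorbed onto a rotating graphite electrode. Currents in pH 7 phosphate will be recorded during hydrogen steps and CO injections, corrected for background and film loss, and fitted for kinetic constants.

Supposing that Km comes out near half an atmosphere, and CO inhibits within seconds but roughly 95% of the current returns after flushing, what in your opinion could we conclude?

An adsorbed hydrogenase passes electrons from hydrogen to the electrode, so the current follows its turnover, while rapid rotation keeps the film supplied with dissolved gas. Km and inhibition kinetics come from relative changes in that current and do not require knowing how much enzyme is active.

That matters because Hnd is an [FeFe] hydrogenase, a class often damaged by oxygen, and it will be purified in air. Destroyed molecules, however, give no catalytic current. They would reduce the signal without changing how the surviving enzyme responds to hydrogen or CO, and the methyl viologen assay will establish that each batch is active.

We could therefore conclude that Hnd oxidises hydrogen on graphite with modest apparent affinity and is rapidly but almost fully reversibly inhibited by CO. A Km near half an atmosphere corresponds to roughly 0.4 mM dissolved hydrogen, so the enzyme would run at about two thirds of its maximum rate under one atmosphere and slow appreciably in dilute feeds. Inhibition within seconds followed by 95% recovery fits CO binding to and leaving the active site with little lasting damage. The missing 5% is small enough to reflect uncertainty in the film-loss correction.

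At the potential and exposures tested, Hnd would be a catalyst that recovers well from CO pulses. With CO continuously in the feed, its output would stay depressed, by an amount that the fitted binding and release constants would let you estimate.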